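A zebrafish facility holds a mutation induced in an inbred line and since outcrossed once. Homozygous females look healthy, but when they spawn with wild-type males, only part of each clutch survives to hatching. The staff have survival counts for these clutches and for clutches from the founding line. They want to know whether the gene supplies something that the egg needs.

Hatching probability equals P(starts cleaving) × P(hatches, given cleavage). Inbreeding may lower the first factor and a mutation the second, so equal hatching can conceal different failures. Heterozygous sisters may mask recessive background defects, exaggerating the contrast.

Therefore, spawn founders, heterozygous sisters and mutants with the same male stock, and stage timed embryos. Compare stages with and without embryos stalled where the founders' embryos stall, excluding these from every group and reporting the fractions removed. A maternal effect is supported if the controls converge while mutants differ from both. Defects sharing a stage require further outcrossing or rescue.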